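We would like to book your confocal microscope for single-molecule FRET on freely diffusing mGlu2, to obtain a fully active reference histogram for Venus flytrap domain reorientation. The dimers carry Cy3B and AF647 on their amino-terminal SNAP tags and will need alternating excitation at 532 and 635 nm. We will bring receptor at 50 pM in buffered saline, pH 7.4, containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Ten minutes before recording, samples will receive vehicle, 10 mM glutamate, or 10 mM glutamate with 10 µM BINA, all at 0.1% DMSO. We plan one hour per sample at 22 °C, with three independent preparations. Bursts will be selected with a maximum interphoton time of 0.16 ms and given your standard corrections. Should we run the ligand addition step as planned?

For a fully active reference, the ligands must hold as many dimers as possible in the reoriented state. Glutamate at 10 mM is far above what is needed to fill its sites, but occupied mGlu2 can still move between resting and active conformations. Glutamate alone could therefore give you a mixed histogram. Your BINA condition addresses this by stabilizing the active state through the transmembrane domain.

That depends on the transmembrane domain remaining functional outside a membrane. A harsh detergent could leave the flytraps binding glutamate while uncoupling them from the modulator. Dilute LMNG with CHS and GDN is a mild, sterol-containing mixture, though, and seventy minutes at 22 °C is a modest demand on it. Your comparison of glutamate with and without BINA will also show whether the modulator is acting.

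Could the micelles soak up the BINA? It is hydrophobic, and you have roughly 100 µM detergent, so its free concentration will probably be below 10 µM. However, that dose is well above its usual submicromolar potency, and partitioning also concentrates it in the micelle surrounding its binding site. Receptor at 50 pM cannot deplete either ligand. I see little reason to raise the dose and risk aggregates or fluorescent background.

Ten minutes should be ample at these concentrations, since glutamate binding and flytrap motion are much faster than that, and small molecules exchange readily between micelles. Any slow drift would be visible in the time-stamped bursts you are already collecting. The DMSO is low and matched across samples, so it cannot explain a difference between them. Just make sure the glutamate stock is at pH 7.4, because the free acid could shift a lightly buffered sample.

I am fairly confident that glutamate with BINA will give you the predominantly low-FRET active population you want, although a histogram alone cannot prove that every dimer is active. Run the additions as planned, and use that condition as your reference.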